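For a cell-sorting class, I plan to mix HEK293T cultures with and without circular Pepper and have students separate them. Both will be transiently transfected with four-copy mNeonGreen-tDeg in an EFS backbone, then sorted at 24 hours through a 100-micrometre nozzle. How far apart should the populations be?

Your negative population depends on keeping a continuously made protein in check, and such control tends to fail when production is high. Bacterial sensors with too much of the activator BjaR, for example, light up without inducer and lose much of their response.

In your class, reporter that persists without Pepper would push the negative cells toward the positive gate, and students would collect mixtures however well they sorted.

Expect two green populations only about twofold apart. Even EFS drives tDeg past the expression window where it stays dark, probably because synthesis beats degradation. Switch to UbC for roughly tenfold activation, and try the weaker miniCMV too, expecting about sixfold. Rehearse with unmixed cultures at 24 hours, and use the construct with the widest separation and nearly dark negatives.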